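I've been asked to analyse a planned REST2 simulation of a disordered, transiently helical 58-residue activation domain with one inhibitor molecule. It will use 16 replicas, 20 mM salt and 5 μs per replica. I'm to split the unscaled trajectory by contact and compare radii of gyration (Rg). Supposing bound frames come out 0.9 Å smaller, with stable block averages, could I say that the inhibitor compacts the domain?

Both my groups would come from one process, which itself decides who goes where. When membership depends on the property being measured and mixing is limited, the leftovers can differ from an untouched population.

Here the inhibitor might capture compact conformations and leave a thinly sampled, extended remainder. I'd then credit it with shrinking a protein whose size it hadn't changed.

Unbound frames can be about 1 Å more expanded than a true ligand-free (apo) ensemble even after passing convergence checks, enough to explain my whole gap. So I couldn't say it yet.

I'll request an apo run with the same force field, box and ladder, also for 5 μs. Calling frames bound at a heavy-atom distance within 6 Å, I'll report Rg(bound) − Rg(apo), with blocking errors combined in quadrature. If unbound minus apo also approaches 0.9 Å, the original gap is no evidence of compaction. I'll also map both ensembles over Rg and helical content, because compact helical states can gain population while the mean stays put.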